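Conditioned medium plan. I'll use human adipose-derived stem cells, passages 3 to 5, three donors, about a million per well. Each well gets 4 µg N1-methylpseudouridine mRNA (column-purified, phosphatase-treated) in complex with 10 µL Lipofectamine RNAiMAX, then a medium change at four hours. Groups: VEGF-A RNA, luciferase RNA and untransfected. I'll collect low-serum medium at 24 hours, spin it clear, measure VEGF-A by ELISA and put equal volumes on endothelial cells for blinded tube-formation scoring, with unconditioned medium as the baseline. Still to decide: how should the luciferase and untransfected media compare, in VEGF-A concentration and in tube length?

Let's start with what this delivery method assumes. RNAiMAX was developed for small RNAs in adherent cultured cells, and it relies on cells that take up lipid complexes, tolerate them and don't react strongly to the cargo. We have long mRNA and primary stromal cells. The reagent carries mRNA well too, and early-passage adipose stem cells are adherent, endocytically active and fairly robust, so the fit is good.

Could we kill enough cells to matter? We're giving about 4 pg of RNA per cell at 2.5 µL of lipid per microgram, an ordinary dose, and removing it after four hours. Since we compare equal volumes, losing 10% of the cells would lower VEGF-A by roughly 10%, which tube scoring would hardly resolve. We'd need to lose something like a third to a half for a clear difference, and that is unlikely with this exposure. A viable cell count at collection will confirm it.

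Where our cells do differ from many established lines is their intact RNA sensing, so we could get interferon or other cytokines that alter tube formation. However, N1-methylpseudouridine reduces that sensing, and phosphatase removes the triphosphate ends that trigger RIG-I. A column can leave some double-stranded RNA, but the modified nucleotide also reduces its formation, so we'd expect a mild response at most. Luciferase itself stays inside the cells and has no angiogenic activity.

So we should expect the luciferase and untransfected media to be about the same in both VEGF-A concentration and tube length, with donors probably differing more than these two treatments do. Neither will be blank, because these cells naturally secrete VEGF-A and other angiogenic factors. Both should contain measurable VEGF-A and probably give somewhat more tube length than unconditioned medium, while the VEGF-A RNA medium should exceed both. We can keep the plan and compare groups within each donor.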